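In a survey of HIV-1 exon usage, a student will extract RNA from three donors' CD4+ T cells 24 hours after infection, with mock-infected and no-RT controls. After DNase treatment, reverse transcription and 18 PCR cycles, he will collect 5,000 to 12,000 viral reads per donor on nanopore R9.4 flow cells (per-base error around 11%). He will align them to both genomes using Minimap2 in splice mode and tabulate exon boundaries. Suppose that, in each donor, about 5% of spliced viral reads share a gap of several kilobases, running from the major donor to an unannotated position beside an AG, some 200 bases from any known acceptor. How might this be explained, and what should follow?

The first question is whether an 11% error rate could have produced this boundary. Nanopore insertions, deletions and substitutions can shift an aligned junction by a few bases, occasionally a few tens, and Minimap2 tends to settle it on a nearby GT-AG pair. That matters when separating closely spaced acceptors such as HIV-1 A4a, A4b and A5. Here, the nearest known acceptor is some 200 bases away. Misplacing it would require many reads to gain or lose the same 200 bases of aligned sequence, which is far beyond ordinary base-calling error. Nor would such errors create a gap of several kilobases.

The ends of the gap are informative. It begins at the major splice donor, which is used in essentially all spliced HIV-1 transcripts, and ends beside an AG, as an intron should. Template switching during reverse transcription or PCR, or a deleted provirus, would have no particular reason to reproduce both features. DNase treatment and the no-RT controls address DNA carryover, while the mock samples and alignment to both genomes address host transcripts.

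The support is also substantial. If even half the viral reads are spliced, 5% represents roughly 125 to 300 reads per donor. Recurrence at a similar frequency in three donors, after only 18 cycles, argues strongly against a chance amplification event. HIV-1 splicing is flexible, and cryptic acceptor use can vary between strains, so a site missing from the annotation is biologically reasonable.

He should build a consensus of the supporting reads to define the junction, inspect the upstream sequence for a pyrimidine-rich tract, and work out the transcript's coding potential. RT-PCR across the junction with Sanger sequencing would provide routine confirmation of the exact base. The best explanation is real splicing from the major donor to an unannotated acceptor, and he should include it in his survey at about 5% of spliced viral reads.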